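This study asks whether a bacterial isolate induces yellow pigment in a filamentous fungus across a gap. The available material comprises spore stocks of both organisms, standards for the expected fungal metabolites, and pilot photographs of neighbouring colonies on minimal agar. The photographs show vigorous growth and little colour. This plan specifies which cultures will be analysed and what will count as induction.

The primary analysis will use sparse mycelium on agar with no added carbon or nitrogen. Each organism will grow from its own 15 mm plug of nutrient medium, at several separations, for about seven days at 30°C. The pilot plates will not count as negatives, because even minimal agar supports dense growth that barely colours, possibly through underdosing of each cell.

Induction will mean colour on the side facing the bacterium before contact, with none on the far side or on fungus-only plates. Weak colour will prompt a further reduction in fungal density before any negative conclusion. If the fungus cannot spread, or colours alone, the assay will be judged unsuitable.

Positives will be retested with the bacterium inside dialysis tubing, where fainter colour is expected. Absorbance at 400 nm in extracts of 1 cm agar squares will be compared with LC-MS metabolite levels by rank correlation.

Evidence for this layout is limited to one pairing, so uniform plates will run in parallel. That comparison cannot separate density from direct nutrient effects.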